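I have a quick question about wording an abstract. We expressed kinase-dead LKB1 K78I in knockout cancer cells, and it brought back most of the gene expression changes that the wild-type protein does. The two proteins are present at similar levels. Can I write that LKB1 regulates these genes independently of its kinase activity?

Not yet, because K78I reportedly retains roughly 10% activity. That can restore transcription and anti-PD-1 sensitivity even when tumor growth looks null. Repeat the comparison with equally expressed D194A, an inactive allele that typically resembles the knockout transcriptionally. Check both mutants with a phospho-SIK assay sensitive below 10% of normal. For responsive genes, calculate (mutant − vector)/(wild type − vector) on log expression. Rescue by both supports your sentence. Rescue by K78I alone suggests that low activity suffices, provided D194A localizes and binds partners normally. Meanwhile, call K78I hypomorphic.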